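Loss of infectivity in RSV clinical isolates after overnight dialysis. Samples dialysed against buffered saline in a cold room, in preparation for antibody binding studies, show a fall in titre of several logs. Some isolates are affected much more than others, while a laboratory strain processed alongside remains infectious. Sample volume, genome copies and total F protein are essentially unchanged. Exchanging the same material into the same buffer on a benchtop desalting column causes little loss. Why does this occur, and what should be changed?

The likeliest cause is loss of prefusion F during the long cold hold. F is metastable, and many clinical isolates are less stable at 4°C than at 20°C, while laboratory strains generally tolerate cold. The particles remain, leaving genome copies and total F unchanged, but can no longer fuse, even after rewarming. The column result largely clears the buffer, although it doesn't separate time from temperature.

To check, hold desalted and unexchanged aliquots for the full dialysis time at both 4°C and 20°C, alongside a dialysed sample, and titrate against freshly desalted material. Greater loss at 4°C implicates cold, while similar loss at both temperatures implicates time. Loss only after exchange suggests removal of stabilising protein or sugar, and loss only with dialysis suggests the membrane or its preservative.

The mechanism may differ between isolates, so on the same samples, compare binding of a prefusion-specific antibody, such as D25 or nirsevimab, with palivizumab, which recognises both conformations. A falling ratio would support the explanation, and would mean the dialysed material probably underestimates binding by many potent neutralising antibodies. The fall may be only partial even when infectivity is gone.

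Switch to the desalting column immediately before each assay, and hold the virus at about 20°C, briefly, since prefusion F declines there too. Coat plates at 20°C, starting with one to two hours, and use them straight away with both antibodies as controls. Overnight coating or storage in the fridge could repeat the damage, so reserve that for isolates you've shown tolerate it. For storage, snap-freeze single-use aliquots with sucrose at -80°C and check recovery for each isolate. If an isolate remains too fragile, measure binding on freshly infected cells or stabilised prefusion F.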